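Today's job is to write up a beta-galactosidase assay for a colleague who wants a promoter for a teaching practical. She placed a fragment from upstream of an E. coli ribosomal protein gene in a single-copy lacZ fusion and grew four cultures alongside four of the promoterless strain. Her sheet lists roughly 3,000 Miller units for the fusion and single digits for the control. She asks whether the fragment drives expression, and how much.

Can the promoterless strain serve as zero? Inserting DNA can shift the background, so when a fusion reads within a few-fold of that strain, a weak promoter can be hidden. I would then need the same fragment with its −10 elements inactivated by point mutations.

Her fusion, though, is hundreds of times above the control. Moving the baseline by a few units would change nothing she cares about. I will subtract the control mean as usual, attach the standard error, and report an active fragment at about 3,000 units. No mutants are needed.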